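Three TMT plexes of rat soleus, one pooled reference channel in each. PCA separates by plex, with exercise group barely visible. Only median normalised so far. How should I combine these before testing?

Use internal reference scaling (IRS), which is what your pooled channels are for. Separation by plex is normal, and median normalisation cannot remove it because the offset differs for every protein.

1. Remove contaminants and start with proteins quantified in all three references.
2. Keep your median normalisation, working with unlogged protein intensities.
3. For each protein, calculate the geometric mean of its three reference intensities. Divide this by each plex's reference value, then multiply that protein's channels in that plex by the result.
4. Drop the references, log2 transform and repeat the PCA. The plexes should now overlap.
5. Test in limma with exercise group and plex in the design, using Benjamini-Hochberg correction. The plex term absorbs the error from having only one reference per plex.

Check that each exercise group appears in every plex. If group and plex coincide completely, the model cannot separate them, and any comparison rests entirely on the references.

If plex still dominates, look for a weak or mislabelled reference. With balanced groups, you can skip IRS and rely on the plex term. Use removeBatchEffect only for plots, since testing its output can overstate significance.

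Exercise effects in soleus can be modest, so run the tests even if the groups still overlap on PCA.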